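A bump on a PCR trace of long CAG repeats can shift when the same DNA is amplified again, possibly because only a few long templates get copied. Reinjecting the first product into the instrument never reveals this.

I also read that simulations of cyclic peptides can agree on a wrong shape, because all are stuck behind one barrier to bond rotation. Hotter runs can free them. In both cases, apparent precision comes from repeating too little of the process.

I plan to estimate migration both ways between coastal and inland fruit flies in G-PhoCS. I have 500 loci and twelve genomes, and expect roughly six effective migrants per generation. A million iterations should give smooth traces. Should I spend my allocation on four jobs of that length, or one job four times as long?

The long job resembles reinjection, since it keeps the same beginning, and it might linger on one solution as the peptide does. With Nm above about 1, G-PhoCS runs can differ in both magnitude and direction, probably because near-panmixia leaves little directional information. I could mistake an accident of the chain for coastward or inland flow.

I'll take four jobs with different seeds and calculate Nm for each. Pooling helps predict peptide shapes, but I won't pool chains that disagree. Any claim of direction must also survive replicated analyses of matched simulations, both one-way and symmetric. Until both checks pass, I'll write that gene flow is high and its direction unresolved.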